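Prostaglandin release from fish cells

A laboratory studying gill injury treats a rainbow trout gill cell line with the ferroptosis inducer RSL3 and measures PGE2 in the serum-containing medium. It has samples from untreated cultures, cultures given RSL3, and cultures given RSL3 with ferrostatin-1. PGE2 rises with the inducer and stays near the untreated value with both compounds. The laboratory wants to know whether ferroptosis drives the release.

Ferrostatin-1 can reduce prostaglandin output from healthy cells, so matching the untreated value does not settle the question. Repeat the experiment, adding ferrostatin-1 alone and identically incubated medium without cells. Calculate RSL3 divided by vehicle, and co-treatment divided by ferrostatin-1 alone. Compare these ratios through the interaction in a two-way ANOVA on log concentrations. A second ratio near one, and clearly below the first, supports ferroptosis dependence. Similar ratios leave it unresolved. Claim net release only if induced cultures exceed both vehicle and cell-free medium, because dying cells may simply stop consuming the medium's oxylipins.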